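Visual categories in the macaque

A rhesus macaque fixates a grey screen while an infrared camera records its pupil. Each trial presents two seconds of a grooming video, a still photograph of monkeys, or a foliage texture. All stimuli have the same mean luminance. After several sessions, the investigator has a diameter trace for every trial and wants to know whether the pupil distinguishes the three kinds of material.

Pupil responses to equally luminous stimuli can become category-specific within half a second. The customary removal of the first second as light reflex therefore removes signal, and a brief constriction followed by recovery may be reported as pure dilation.

Subtract each trial's prestimulus baseline and average from onset to offset, using the same window for all categories. The short response common to all stimuli dilutes the differences only slightly. Next, fit diameter = a + b × time over the early divergence and compare b between categories within each animal. A negative slope exposes constriction even when the mean is near zero. Plot the complete traces, and state whether omitting the first second alters the conclusion.

In humans, divergence begins around 350-500 ms, making 400-650 ms a reasonable fitting interval. These timings rest on limited evidence, so locate the separation in macaque pilot recordings. Bright onsets may prolong the reflex.

Finally, present controls matched in colour, contrast and spatial frequency. Until these exclude simple image properties, describe an early difference as stimulus-specific, without attributing it to perception.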